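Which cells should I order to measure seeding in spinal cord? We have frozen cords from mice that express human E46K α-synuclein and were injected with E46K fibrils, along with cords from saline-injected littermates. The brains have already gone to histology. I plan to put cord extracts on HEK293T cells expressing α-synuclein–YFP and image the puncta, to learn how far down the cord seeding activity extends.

Most people would order the matching E46K line, but it can miss tissue-derived seeds entirely, possibly because slowly growing aggregates cannot keep up with daily cell division. Order full-length α-synuclein–YFP carrying both E46K and A53T. The idea is that E46K accepts the seed's fold while A53T speeds aggregation. The evidence is limited and comes from brain, so first try both lines on cord with independently confirmed aggregates. After about four days, divide total aggregate fluorescence by cell count, and keep the line that best separates that cord from your saline controls.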